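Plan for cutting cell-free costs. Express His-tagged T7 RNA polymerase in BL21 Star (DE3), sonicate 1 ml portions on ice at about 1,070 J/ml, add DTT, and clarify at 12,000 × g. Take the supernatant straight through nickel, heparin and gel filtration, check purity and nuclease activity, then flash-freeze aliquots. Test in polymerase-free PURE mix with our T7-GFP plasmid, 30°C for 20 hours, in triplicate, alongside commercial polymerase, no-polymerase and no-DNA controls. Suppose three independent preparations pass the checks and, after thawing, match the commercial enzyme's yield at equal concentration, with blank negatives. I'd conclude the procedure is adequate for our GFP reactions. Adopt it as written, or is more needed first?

Sonication heats and shears as well as breaking cells, and about 1,070 J/ml in a small volume could inactivate some polymerase even on ice. That would matter if I were predicting performance from the recipe. Here, though, the conclusion depends on three independent preparations matching commercial enzyme at equal concentration, so any damage would already have proved tolerable. The host lacks OmpT, which reduces the familiar nicking of T7 polymerase, and the purity check would reveal extensive cleavage.

DTT protects cysteines but can also reduce nickel and impair the column. A 12,000 × g spin leaves membrane fragments and ribosomes that could foul it further. Both might cost recovery or resin life, yet neither would invalidate a purified product that works. Imidazole, leached nickel and salt from the heparin elution could inhibit translation, but gel filtration comes last and removes small solutes, and the GFP reaction would expose harmful carryover.

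The lysate also brings nucleases, host polymerase and nucleic acids. Nucleases are checked directly, and 20 hours in PURE mix tests their practical effect. The blank no-DNA control excludes fluorescence or GFP template arriving with the enzyme, while the blank no-polymerase control shows that the mix cannot produce the signal unaided. Host polymerase is not a credible explanation for full yield from a T7 promoter after three columns. Freezing might cause aggregation, but the comparison uses thawed aliquots, so that step is tested too.

The remaining thought is that a 20-hour endpoint may be limited by translation or energy supply, allowing a somewhat less active polymerase to reach the same yield. That would undermine a claim of equal specific activity. The claim here is only adequacy for these GFP reactions, and the test uses the actual plasmid, mix and conditions. Measuring transcription rates would not change that decision, and separate preparations already address whether one batch was lucky.

If the results come out as supposed, I would adopt the procedure as written for the GFP reactions, with no further work first.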